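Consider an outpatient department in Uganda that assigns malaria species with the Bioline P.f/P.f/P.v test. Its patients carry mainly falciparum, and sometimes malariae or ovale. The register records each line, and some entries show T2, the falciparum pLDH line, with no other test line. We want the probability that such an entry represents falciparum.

Let F, M and O count detectable single-species falciparum, malariae and ovale infections. If a fraction d of falciparum shows only T2, it supplies dF entries. Reading the label literally assumes no other source. Yet most malariae and ovale apparently give this pattern too, adding roughly 0.86M + 0.8O. Hence:

P(falciparum | T2 alone) = dF / (dF + 0.86M + 0.8O).

When d is small, the rarer species can dominate. Record these entries as species-unresolved malaria, never as tentative falciparum. The coefficients are uncertain and findings vary among laboratories, so re-estimate them against local PCR.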